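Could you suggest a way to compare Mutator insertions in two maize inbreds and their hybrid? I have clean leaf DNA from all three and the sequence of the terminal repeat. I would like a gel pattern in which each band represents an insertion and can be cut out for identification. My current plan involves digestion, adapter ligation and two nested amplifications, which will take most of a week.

You can skip ligation and nesting if you give a degenerate primer very few chances to bind.

Make an outward-facing Mutator primer with 26–32 matching bases and a 19-base 5' tail. Make four walking primers, each with that tail, ten degenerate bases and a different GC-rich six-base palindrome at the 3' end.

For each walker, combine 35 ng DNA, 0.2 µM Mutator primer, 0.4 µM walker and Taq. Run 20 cycles annealing and extending at 72°C, then just two annealing at 60°C. Dilute 25-fold into 0.4 µM tail primer and run 26 two-step cycles at 72°C.

Maize has abundant walker sites, but each walker variant is scarce. A junction needs one inefficient walker event on an enriched strand, whereas background needs two. That is the likely reason to expect discrete bands to be real junctions.

Carry single-primer controls through both rounds. If the walker alone gives bands, drop to one permissive cycle. Evidence for the method is limited, so clone and sequence several bands, and check that the hybrid shows its parents' bands.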